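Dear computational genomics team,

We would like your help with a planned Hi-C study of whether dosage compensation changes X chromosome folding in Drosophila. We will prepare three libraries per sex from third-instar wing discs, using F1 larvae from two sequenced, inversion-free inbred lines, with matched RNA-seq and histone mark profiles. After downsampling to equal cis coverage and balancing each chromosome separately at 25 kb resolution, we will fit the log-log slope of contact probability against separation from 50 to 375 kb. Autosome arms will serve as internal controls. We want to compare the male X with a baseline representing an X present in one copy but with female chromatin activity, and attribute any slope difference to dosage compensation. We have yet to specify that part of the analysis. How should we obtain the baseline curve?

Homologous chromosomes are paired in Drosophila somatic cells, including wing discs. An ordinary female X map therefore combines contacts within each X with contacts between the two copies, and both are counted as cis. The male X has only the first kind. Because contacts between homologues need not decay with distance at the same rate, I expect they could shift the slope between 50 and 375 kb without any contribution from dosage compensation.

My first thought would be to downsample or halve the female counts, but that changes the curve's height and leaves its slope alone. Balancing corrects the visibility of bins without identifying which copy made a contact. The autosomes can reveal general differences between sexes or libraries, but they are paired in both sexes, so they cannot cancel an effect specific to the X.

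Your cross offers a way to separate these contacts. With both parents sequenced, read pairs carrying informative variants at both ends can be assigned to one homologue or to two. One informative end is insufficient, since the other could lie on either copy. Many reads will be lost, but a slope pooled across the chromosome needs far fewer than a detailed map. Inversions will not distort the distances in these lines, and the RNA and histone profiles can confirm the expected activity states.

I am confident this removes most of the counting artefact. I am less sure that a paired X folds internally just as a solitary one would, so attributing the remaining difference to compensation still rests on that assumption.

What happens if the assumption fails? Two closely joined fibres probably restrict each other's bending, so a solitary X could have a different decay curve with no change in activity. Comparing males with phased females would count all of that as compensation, and the autosomes would give no warning. Sorting reads cannot recover a shape that the chromosome never adopted.

I would generate the baseline by simulating an unpaired X as a semiflexible polymer carrying your female chromatin states. Set its parameters with a paired version fitted to the female Hi-C data, checking that this version also reproduces the phased curves. Then start the copies apart without pairing tethers, change nothing else, and allow them to refold over many independent runs. Fit their internal contacts at 25 kb resolution from 50 to 375 kb.

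Compare each male library with that slope. Only a difference exceeding both replicate scatter and the uncertainty of the model would support an additional effect of dosage compensation.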